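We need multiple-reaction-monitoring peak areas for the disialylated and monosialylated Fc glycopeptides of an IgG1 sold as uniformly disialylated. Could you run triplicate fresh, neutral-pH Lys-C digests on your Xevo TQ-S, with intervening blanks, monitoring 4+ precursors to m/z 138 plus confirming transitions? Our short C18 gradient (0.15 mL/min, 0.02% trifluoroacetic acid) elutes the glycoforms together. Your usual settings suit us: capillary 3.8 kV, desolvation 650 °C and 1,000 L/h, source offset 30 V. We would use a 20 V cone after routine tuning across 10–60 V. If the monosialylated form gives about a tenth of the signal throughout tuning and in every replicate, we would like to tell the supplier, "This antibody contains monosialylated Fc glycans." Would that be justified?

The claim requires that the monosialylated glycopeptide exist before analysis, so the issue is whether the method could make it from the disialylated form. Fresh, neutral-pH digestion gives little opportunity for sialic acid hydrolysis. Blanks address carryover, and confirming transitions support the identity of a signal that m/z 138 alone would not establish. Losing one sialic acid shifts a 4+ precursor by about 73 m/z units, so the quadrupole will easily distinguish the two.

Loss in the source is harder to exclude. A disialylated glycopeptide that sheds sialic acid before mass selection can give the same precursor and transitions as the authentic monosialylated form. Because the glycoforms coelute, it would also have the same retention time, and triplicates would simply reproduce the artifact.

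The steady proportion across 10–60 V is useful evidence, since collisional fragmentation at the cone should increase with voltage. However, that sweep does not test anything happening earlier in the spray. At 3.8 kV, with 650 °C gas at 1,000 L/h and only 0.15 mL/min of liquid, the droplets experience harsh conditions, and they become more acidic as they evaporate. Sialic acid linkages are sensitive to both acid and heat. Loss at this stage could produce a constant fraction at every cone voltage. Whether it reaches a tenth here is unknown, but nothing in the plan rules it out, and a uniformly disialylated antibody could then give exactly the proposed result.

Gentler source settings might lower the signal, but any remainder would still be ambiguous. Separation before ionization is more decisive, because material made in the source appears at the disialylated retention time, whereas material already in the digest elutes as its own peak.

The statement would therefore not be justified by this plan. Run the digests with a separation that resolves the sialylation states, such as HILIC, and tell the supplier that the antibody contains monosialylated Fc glycans only if a distinct monosialylated peak appears.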